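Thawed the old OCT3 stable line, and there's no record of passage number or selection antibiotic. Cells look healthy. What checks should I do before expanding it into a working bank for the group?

The checks that matter most are mycoplasma, identity and OCT3 function. If those pass, the missing passage number matters little. Keep the culture quarantined and freeze two or three backup vials now.

1. Test for mycoplasma by PCR after several days without antibiotics. If positive, replace the line if you can.

2. Send cells for STR profiling, assuming a human host. This confirms only the host, so also verify OCT3 and its species by RT-PCR and sequencing.

3. Measure uptake of labelled MPP+ or about 1 µM ASP+ for 2 minutes against parental cells, with and without 10 µM decynium-22. I'd want at least fivefold over parental, mostly abolished by inhibitor.

4. Look for the plasmid map or original paper to identify the selection marker. Otherwise, test spare wells alongside parental cells for 7 to 14 days with G418 (500 µg/mL), hygromycin (200 µg/mL), puromycin (1 µg/mL) or blasticidin (5 µg/mL). Keep the main culture unselected meanwhile. Resistance can come from the host, as with G418 in HEK293T.

5. If uptake is weak, try overnight doxycycline at 1 µg/mL in case the line is inducible, then reselect or reclone.

Once it passes, freeze about ten master vials and expand one into the working bank, counting passages from this thaw. Retest a thawed vial for uptake and mycoplasma, and record that uptake as the group's benchmark.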